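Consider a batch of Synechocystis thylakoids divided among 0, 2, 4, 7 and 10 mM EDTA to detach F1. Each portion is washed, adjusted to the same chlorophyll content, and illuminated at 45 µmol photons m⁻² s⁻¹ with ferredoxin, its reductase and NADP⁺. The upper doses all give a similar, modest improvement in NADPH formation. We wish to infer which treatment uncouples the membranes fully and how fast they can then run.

Every rate in this series reflects two losses, because EDTA releases both F1 and the phycobilisomes that gather light. When light is limiting, we can write approximately v(d) = k × L(d) × U(d), where d is dose, L is light capture per chlorophyll, and U is the acceleration from uncoupling, with U(0) = 1.

It follows that v(d)/v(0) = U(d) × L(d)/L(0). If U reaches two while capture falls by a third, the apparent gain is only a third. A flat curve can therefore conceal rising U and falling L.

To isolate U, we must equalize L. Wash every portion, including the untreated one, into buffer with 10 mM MgCl₂. Per milliliter, mix membranes containing 5 µg chlorophyll with purified phycobilisomes supplying about 18 µg phycocyanin and 9 µg allophycocyanin. Hold for 20 minutes in the dark at room temperature, pellet, and assay. Increase the addition until v saturates, when the ratio approximates U.

Since this model is rough, check it independently: the chosen dose should approach reconstituted, unstripped membranes with 2 mM ADP and 5 µM FCCP.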